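How far can a cell marker be trusted away from home? In inflamed mouse skin, the macrophage markers F4/80 and CD68 also appear on cells that bear a neutrophil marker and probably have a different origin. Counting them all as macrophages gives macrophages credit for work done by other cells.

Genetic labels are no exception. The G42 transgene identifies fast-spiking neurons in neocortex, but marks a slower, more easily excited population in piriform cortex. With either label, an identity established in one setting is wrongly carried into another.

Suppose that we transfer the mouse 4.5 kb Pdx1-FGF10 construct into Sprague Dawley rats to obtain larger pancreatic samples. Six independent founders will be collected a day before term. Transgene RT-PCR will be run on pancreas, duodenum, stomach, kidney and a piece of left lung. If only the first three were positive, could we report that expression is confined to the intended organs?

The sampling leans on a specificity established elsewhere, with only a glance outside it. Unlisted populations easily escape such a survey. Like the antibodies and G42, this promoter may select additional cells, and its secreted product could let a few of them reshape an organ. One negative fragment might therefore lead us to declare an affected lung clear.

In mice, this construct malforms the lung in around half of founders, sometimes in just one lobe. FGF10 probably sustains progenitors whose weak Pdx1 activity would normally fade. In rats this is only a suspicion, but it must be checked before confinement is claimed.

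1. Stain wild-type rat lung buds for PDX1, using exposures that reveal faint signal.
2. Keep every founder's whole lung, and look for enlarged lobes and widely spaced terminal branches.
3. Run transgene-specific RT-PCR on each lobe separately, with nontransgenic littermates as negatives.
4. Examine every lobe at several levels by in situ hybridization, which should reveal small expressing clusters if they are present.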